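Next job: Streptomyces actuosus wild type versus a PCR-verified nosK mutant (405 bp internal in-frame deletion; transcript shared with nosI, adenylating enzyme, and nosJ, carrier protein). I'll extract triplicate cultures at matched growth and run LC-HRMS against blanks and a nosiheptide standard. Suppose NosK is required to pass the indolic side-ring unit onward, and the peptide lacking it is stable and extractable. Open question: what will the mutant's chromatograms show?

Let's trace the indolic unit. NosI activates 3-methylindole-2-carboxylic acid and loads it onto NosJ, and NosK passes it onward towards the peptide. If that step is required, the mutant cannot build the side ring. The precursor peptide and the enzymes that make its thiazoles and main macrocycle are still there, and we are taking the product without the indole to be stable and extractable.

Could our strains differ in more than NosK? The shared transcript makes polarity worth considering, but 405 bp removes exactly 135 codons, leaving no frameshift or premature stop. We would need to have removed a hidden expression signal, or acquired a second mutation that shuts down the pathway, and neither is likely. Reduced NosI or NosJ would block the same branch anyway. Seeing a new thiopeptide would itself show that the core machinery still works, while complementation would secure the assignment to nosK.

We should also ask how far the standard carries over. It establishes nosiheptide's retention time and detection limit, but an analogue will extract and ionise differently. That could shift apparent yields severalfold, so we can't equate peak areas, but it would hardly erase a strong peak or invent a new one.

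So we expect the wild type to show nosiheptide at about m/z 1222.16 for the protonated ion, matching the standard, and the mutant to lack it. The mutant should instead show a new, lighter thiopeptide without the indolic side ring, at a different retention time, absent from blanks and absent or minor in wild type. Simply removing the bridging unit subtracts about 169 Da, giving roughly m/z 1053, but we should search more widely because later hydroxylation and tail processing may be incomplete. A sulfur-rich isotope pattern and thiazole-containing fragments without the indole would identify it. Some free indolic acid may also accumulate.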